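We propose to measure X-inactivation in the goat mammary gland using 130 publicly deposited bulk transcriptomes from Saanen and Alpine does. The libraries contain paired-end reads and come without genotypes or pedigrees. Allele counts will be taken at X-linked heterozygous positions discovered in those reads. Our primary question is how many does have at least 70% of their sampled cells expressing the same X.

Eligibility will be decided on each doe's autosomes. Deposited samples occasionally show imbalance there that survives reference-bias filters, so counting every convincing X ratio could overcount skewed animals.

First, we will select the two autosomes best matching the X in length. Second, we will call, filter and fit all three chromosomes identically, fitting a folded normal to the larger allele fraction at each SNP. Third, we will discard does with either autosomal estimate at or above 0.60, however tight their X fit. Plotting the autosomal estimates will show whether this empirical threshold suits our data.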